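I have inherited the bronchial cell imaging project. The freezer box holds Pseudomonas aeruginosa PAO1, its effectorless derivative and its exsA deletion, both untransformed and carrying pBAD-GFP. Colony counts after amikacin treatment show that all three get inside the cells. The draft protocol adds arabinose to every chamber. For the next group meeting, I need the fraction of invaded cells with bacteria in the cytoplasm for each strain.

Could the label move the very thing I am scoring? Yes, because arabinose induction of pBAD-GFP can dampen type III secretion and cytoplasmic spread. ΔexsA remains vacuolar regardless, so I would shrink the contrast, and colony counts might never warn me.

I will go back to untransformed PAO1 and give it GFP driven by a type III secretion promoter. The effectorless strain still has the machinery, so it gets that reporter too. Only ΔexsA, which cannot turn it on, keeps pBAD-GFP.

My schedule starts with infection at a multiplicity of 10, followed by 200 µg/mL amikacin plus propidium iodide at 3 hours. ΔexsA alone receives 1% L-arabinose half an hour later. I will score location hourly from 4 to 20 hours in invaded, dye-negative cells, ignoring brightness differences.

First, though, I need a pilot comparing PAO1 spread with each label, since evidence from one construct and background supplies no correction factor. The reporter will also hide vacuolar bacteria whose system stays off, so my slide must say that those counts cover expressing bacteria only.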